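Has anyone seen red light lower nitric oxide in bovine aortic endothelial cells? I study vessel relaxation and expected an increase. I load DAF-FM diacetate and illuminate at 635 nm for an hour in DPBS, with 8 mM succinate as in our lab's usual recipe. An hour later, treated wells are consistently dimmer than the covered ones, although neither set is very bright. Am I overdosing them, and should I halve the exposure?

Leave the exposure alone until you have tried pyruvate in place of succinate. Weak control fluorescence together with a negative response points toward the buffer. With succinate, light can depress this signal by about a fifth, while the same dose with pyruvate can lift it by around 15%. Simply leaving succinate out is unlikely to help, because cells without substrate may show no effect.

The two fuels send electrons into different respiratory complexes, which might explain the reversal. That is uncertain, however, since pyruvate also removes peroxide and succinate crosses intact membranes poorly. The evidence is also limited to one retinal line with one wavelength and probe, so test your endothelial cells this way.

1. Divide a plate among DPBS with 8 mM sodium pyruvate, DPBS alone and your succinate recipe. Do not swap in glucose or arginine on the assumption that they act like pyruvate.
2. Use 5 µM DAF-FM diacetate throughout, and put foil over some wells of each solution.
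3. Deliver your current dose at 37°C. For reference, a reasonable starting exposure is 60 minutes at 0.8 mW/cm².
4. Measure straight away and keep measuring for several hours, as the difference may shrink and then return. The fluorescent product builds up, so its slope is your estimate of production.
5. At each time, take 100 × (treated − covered)/covered within each solution. Show the raw counts too, because faint controls magnify percentages.
6. Verify the signal with a nitric oxide scavenger and with illuminated wells containing dye but no cells.
7. Choose your buffer, defaulting to pyruvate, and use its results to set your hypothesis and replicate number. Then explore doses at constant irradiance.

If the sign flips between fuels, report the effect as dependent on substrate. Neither result alone tells you what light does in complete medium or an intact vessel.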